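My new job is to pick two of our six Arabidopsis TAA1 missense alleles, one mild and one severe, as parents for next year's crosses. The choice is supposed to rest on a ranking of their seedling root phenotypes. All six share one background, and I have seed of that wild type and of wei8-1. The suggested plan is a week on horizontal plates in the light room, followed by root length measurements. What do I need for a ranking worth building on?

I should rank these alleles on vertical plates after three days of darkness and four of continuous light. On horizontal plates in light alone, even wei8-1 has roughly normal root length, so I could end up choosing parents from noise. Adding the dark-to-light shift makes its roots shorter than wild type. Adding it on the firmer vertical plates gives strongly impaired gravitropism and degenerating meristems, with wild type still healthy. I expect that wider gap to help with my alleles, and finding out costs little.

I will make the medium with 4.33 g/L Murashige and Skoog salts, 10 g/L sucrose and 10 g/L agar, at pH 6.0, keeping both the agar concentration and the orientation as specified. After three days of stratification at 4 °C, I will sow 20–30 seeds per row on the surface, with wild type and wei8-1 beside the alleles. They get two hours of light at room temperature, three days upright in the dark at 22 °C, and four more upright in continuous light.

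I want two scores per allele. One is the vertical growth index, the downward distance from root base to tip divided by root length, where one means straight down. The other is the fraction of meristems that have degenerated, counted from images of tips stained with propidium iodide. A lower index and a higher fraction put an allele toward the severe end.

If wei8-1 fails to separate from wild type, I will verify the stock before ranking anything. An allele that looks normal could still carry a deficit milder than that of wei8-1, so I will leave it unranked. I will choose the mildest allele that clearly differs from wild type and the most affected one, and confirm both by auxin measurement or rescue before crossing.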